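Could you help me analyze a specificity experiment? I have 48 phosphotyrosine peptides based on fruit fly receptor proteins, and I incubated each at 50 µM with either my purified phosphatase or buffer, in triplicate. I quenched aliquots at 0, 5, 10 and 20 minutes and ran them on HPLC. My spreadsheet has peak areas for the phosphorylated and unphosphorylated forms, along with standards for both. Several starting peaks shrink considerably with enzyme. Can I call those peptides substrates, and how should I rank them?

Most people would begin by comparing enzyme with buffer, and that is the right approach here. The comparison becomes misleading when the only evidence is weaker antibody staining of an immobilized peptide, because bound enzyme can cover the phosphate without removing it. You separated the two peptide forms and measured the product against a standard. There is no need for urea stripping or staining for retained enzyme.

1. Convert the peak areas to concentrations using your standards. Check that the two forms add up to approximately 50 µM throughout each reaction, which will catch injection and integration errors.

2. Subtract the product concentration in the matching buffer sample at each time. This accounts for unphosphorylated material in the stock and any background hydrolysis.

3. Plot corrected product against time and take the slope of the early, straight portion, ideally below about 10% conversion. This matters most for your ranking, since good substrates all look alike near completion. Any peptide that is substantially consumed by five minutes should be repeated with earlier samples or less enzyme.

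4. Divide each slope by the enzyme concentration, and rank the peptides by their mean rates, showing the spread among replicates. Those that reproducibly accumulate product above background can be called substrates in vitro. Describe the others as having no detectable turnover under these conditions.

5. For the leaders, measure initial rates at concentrations below and above KM, and fit v = kcat[E][S]/(KM + [S]). Use kcat/KM for your final comparison, because the order at a single concentration depends partly on how close each peptide is to saturating the enzyme.

6. Compare those efficiencies with values for related phosphatases. Your panel can only identify the best of the peptides you supplied, so if all are poor, consider non-protein substrates used by structurally similar enzymes.

You can start the ranking today with the spreadsheet you already have.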